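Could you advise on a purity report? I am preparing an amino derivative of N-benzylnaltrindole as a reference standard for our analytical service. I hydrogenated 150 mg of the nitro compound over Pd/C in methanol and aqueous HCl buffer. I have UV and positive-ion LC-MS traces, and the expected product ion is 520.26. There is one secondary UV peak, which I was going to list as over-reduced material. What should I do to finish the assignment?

Read the mass spectrum under that peak before naming it. Over-reduction by ether opening would give 522.27, but your HCl raises another possibility. Phenolic morphinans can acquire a chlorine during this reduction despite the hydrogen and palladium. This is known only qualitatively, for one relative of your compound, so let your data decide.

Replacing hydrogen with chlorine adds 33.96, so extract 554.22 and 556.22. If they coelute under the secondary peak at about three to one, apart from the target, assign a monochlorinated amine. Also check 536.25 for hydroxylamine and 550.23 for starting material.

If it is chlorinated, isolate it and integrate the proton NMR signals near 6.6–6.7 ppm. A one-proton singlet where the parent has two protons supports substitution on the phenol ring, the probable site. Shape alone is insufficient, because the parent's signals can overlap as a singlet.

Purify the standard and measure its purity again before issuing it. When you make more, start from the free base and replace HCl with acetic acid.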